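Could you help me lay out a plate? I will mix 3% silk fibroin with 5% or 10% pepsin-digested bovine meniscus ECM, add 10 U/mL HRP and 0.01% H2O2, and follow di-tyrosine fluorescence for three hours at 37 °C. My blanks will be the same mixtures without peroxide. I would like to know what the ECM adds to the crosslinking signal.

Each reading combines new di-tyrosine with the ECM's existing fluorescence. With both reagents present, this ECM dims for roughly ten minutes, and extra peroxide deepens the fall. Your blanks miss that, as would a starting baseline.

Add 5% and 10% ECM-only wells and silk-only wells, all fully treated. Zero ECM where its dip ends, recording the drop, although this convention's accuracy against ordinary subtraction is untested. Zero everything else at the first reading. Then plot each blend against silk plus the matching ECM curve to see whether they really add.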